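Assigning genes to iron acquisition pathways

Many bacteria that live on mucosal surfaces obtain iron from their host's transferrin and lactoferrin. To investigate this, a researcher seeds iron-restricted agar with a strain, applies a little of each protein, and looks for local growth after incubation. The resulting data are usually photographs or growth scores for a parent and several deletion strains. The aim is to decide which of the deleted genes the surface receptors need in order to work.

The answer depends above all on how the chelator concentration is chosen. It is tempting to use the least that prevents a lawn, yet cells at a protein spot may then grow without any receptor. The likely source is iron released from transferrin, although this explanation is inferred and has not been measured directly. Under such conditions, deleting an essential component can have no visible effect. The concentration must instead be set by the failure of a strain known to lack the receptor.

Begin with agar containing Desferal at intervals from 10 to 50 µg/ml. Dilute log-phase cultures of the wild type and each receptor-null mutant to OD600 0.05, and spread 100 µl per plate. Starving the cells of iron beforehand is unnecessary and weakens growth. Apply 5 µl of iron-loaded protein at 50 mg/ml straight onto the surface, together with control spots of buffer and non-host transferrin.

The working window comprises those concentrations at which the wild type flourishes and the receptor mutant does not grow. Establish one for each protein, since lactoferrin retains its iron better. Compare isolates well above the window's lower edge, and carry the receptor mutant in every run. Should it grow, repeat with more chelator. For *Moraxella catarrhalis* without such a mutant, start at 50 µg/ml and describe receptor dependence as unverified.

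Examine deletion strains at both edges of the window and on both proteins. For numerical results, transfer each patch into 1 ml of buffered saline and record OD600 across five or six replicates.

Both edges matter because strong chelation can stop a mutant whose receptor is intact. A strain that keeps some growth where the receptor mutant has none, or that struggles on both proteins, may lack only an accessory function. Double mutants and complementation help settle the matter.

The suggested concentrations rest on visual scoring of one strain background on brain heart infusion agar. Find the window afresh for another strain, medium or protein dose, and for liquid culture.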